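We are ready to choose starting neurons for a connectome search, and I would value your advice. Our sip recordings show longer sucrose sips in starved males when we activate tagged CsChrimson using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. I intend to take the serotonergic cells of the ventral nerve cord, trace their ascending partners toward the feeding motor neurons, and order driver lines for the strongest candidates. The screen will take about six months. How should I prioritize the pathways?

Widen the starting set before ranking anything. Your search assumes that the ventral nerve cord (VNC) produced the longer sips, but this genotype also reaches a few brain cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells lie where sugar-responsive neurons are found. If they cause the phenotype, you could spend six months seeking an ascending pathway that plays no part. Their identity is inferred from location, and their role remains a hypothesis, so work in this order.

1. Stain several flies of the behavioral genotype for the effector tag and serotonin, and count the SEL and PLP cells. Keep both clusters as candidates unless they prove unlabeled.

2. Record your flies beside the full Trh-Gal4 driver and its brain-restricted version carrying tsh-Gal80. That version may share brain cells with yours.

3. Use both fed flies and flies starved for about 24 hours, with unlit siblings and lit genetic controls. Titrate the light and trigger it for two seconds on food contact, because VNC serotonin slows locomotion.

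4. Estimate effects on sip length and on pauses separately. Use Cohen's d (mean difference over pooled standard deviation) for approximately normal values, and otherwise Cliff's delta, P(test > control) − P(test < control).

5. Compare the signs across genotypes and states, but keep the brain candidates even if brain-restricted activation shortens sips. A small subset can oppose the population that contains it.

6. Describe the phenotype as belonging to the combined VNC, SEL and PLP population, and begin any preliminary tracing from all three.

7. Before ordering lines, activate SEL cells with a selective driver, or remove the residual brain expression and retest.

If sips still lengthen with the brain demonstrably unlabeled, prioritize your ascending pathways. If SEL activation reproduces the effect, prioritize SEL partners, remembering that the other groups may also contribute.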